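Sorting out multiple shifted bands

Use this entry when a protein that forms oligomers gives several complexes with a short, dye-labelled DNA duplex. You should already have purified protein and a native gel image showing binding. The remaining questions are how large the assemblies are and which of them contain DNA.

1. Fix the binding reaction for 20 minutes with dilute glutaraldehyde (0.025% for p53) to preserve oligomers.
2. Add SDS buffer without heating, as heat might release DNA.
3. Run SDS-PAGE at 4°C, because native shifts cannot size complexes.
4. Scan the dye, then stain protein and overlay. Duplexes can stay with fixed protein even though glutaraldehyde barely reacts with them, so fluorescent bands reveal which sizes hold DNA.
5. For anything except human or mouse p53, compare fixed, unfixed and probe-only lanes, since retention is untested elsewhere.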